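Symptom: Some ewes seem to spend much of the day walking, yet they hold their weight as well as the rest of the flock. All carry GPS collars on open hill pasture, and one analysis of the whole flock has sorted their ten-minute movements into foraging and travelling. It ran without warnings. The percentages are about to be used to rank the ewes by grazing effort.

Likely cause: A pooled hidden Markov model with one search state can label loose searching around patches as travel, penalising ewes that graze widely. The error differs among animals, so no single correction works.

Remedy: Before ranking, refit the flock with three states: focused search, broad search and transit. Map both classifications. Keep the third state if it takes over slow, winding stretches and leaves transit fast and straight. Add each ewe's two search shares and see whether the ranking survives. Confirm actual grazing by video or accelerometer.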